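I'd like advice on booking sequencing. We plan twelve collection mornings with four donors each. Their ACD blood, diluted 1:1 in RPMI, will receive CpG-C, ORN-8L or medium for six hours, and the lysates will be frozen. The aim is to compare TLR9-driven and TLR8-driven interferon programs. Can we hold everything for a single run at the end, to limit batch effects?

That schedule spends every donor before testing a prediction made from receptor identity. Knowing a receptor tells you what a ligand could trigger, but the ligand's chemistry and the fluid around the cells help determine what it actually triggers. Both your agonists are oligonucleotides, and both will be working in whole blood. You could reach the end with no interferon program in either arm and no samples left to explain why.

In this format, CpG-C and ORN-8L can each produce a predominantly IL-1/NF-κB response with no evident interferon signature. The blood is capable of one, since the small molecules R837 and R848 elicit it. An effect of plasma on oligonucleotides is only a suggestion, and findings vary between laboratories, so you need your own answer first.

Put a qPCR pilot ahead of the first collection. Titrate both oligonucleotides in matched blood and PBMCs, alongside R848 for interferon production and recombinant IFN-α for responsiveness. For an interferon set (IFIT1, ISG15, MX1, RSAD2) and an inflammatory set (IL1B, IL6, TNF, NFKBIA), calculate the percentage of genes induced at least twofold over each donor's unstimulated well. Book the single run once you have a preparation in which both agonists give the response you intend to compare.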